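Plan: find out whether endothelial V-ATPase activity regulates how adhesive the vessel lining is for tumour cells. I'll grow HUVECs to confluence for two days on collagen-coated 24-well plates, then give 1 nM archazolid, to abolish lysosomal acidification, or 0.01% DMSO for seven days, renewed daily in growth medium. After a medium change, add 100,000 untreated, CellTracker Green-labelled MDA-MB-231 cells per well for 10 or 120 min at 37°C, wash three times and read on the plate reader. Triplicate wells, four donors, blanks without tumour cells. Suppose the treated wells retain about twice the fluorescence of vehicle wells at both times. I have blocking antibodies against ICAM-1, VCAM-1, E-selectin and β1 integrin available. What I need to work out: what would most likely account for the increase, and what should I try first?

Consider what else each component does. Your 0.01% DMSO is negligible, the dye and washes are matched, and the medium change limits drug carry-over. Archazolid, however, does more than neutralise lysosomes. Sustained pump blockade disrupts iron delivery, autophagy and membrane recycling. HUVECs may tolerate a day, but seven days with daily renewal will probably cause substantial death and retraction, with each feed removing loosened cells.

That gives your collagen coating a second job. Once exposed, it binds MDA-MB-231 cells rapidly through β1 integrins, which fits an increase within ten minutes. As a rough illustration, if collagen retains five times as many cells as endothelium, exposing a quarter of the well doubles the signal. Neither your blanks nor the plate reader would reveal this.

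The likeliest explanation is therefore tumour cells sticking to collagen through a damaged monolayer. Before using any blocking antibody, count endothelial nuclei, stain for viability and VE-cadherin, and see whether the green cells sit in gaps. Blocking β1 would probably reduce binding, but would misleadingly resemble a specific mechanism. Then repeat with about 24 hours of treatment, confirming both lost acidification and intact coverage. If the increase persists, block β1 on the tumour cells first, followed by the endothelial adhesion molecules.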